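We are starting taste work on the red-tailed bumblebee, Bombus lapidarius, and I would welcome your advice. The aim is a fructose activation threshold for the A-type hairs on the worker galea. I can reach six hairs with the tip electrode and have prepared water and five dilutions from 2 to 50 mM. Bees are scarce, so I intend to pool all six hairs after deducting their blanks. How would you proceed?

Choose your hairs by their water responses first. In Bombus terrestris, thresholds should come from hairs 1–3, counted from the tip, because 4–6 produce more water spikes that pass for sugar spikes. Solutes suppress that firing, so deducting blanks or fitting a position offset can hide weak sugar responses.

That map may not transfer to your species. Pilot water on all six positions, then a lactose series to see how the background changes. Fix the quietest positions before examining fructose, use them in every bee, and compare each dilution with water.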